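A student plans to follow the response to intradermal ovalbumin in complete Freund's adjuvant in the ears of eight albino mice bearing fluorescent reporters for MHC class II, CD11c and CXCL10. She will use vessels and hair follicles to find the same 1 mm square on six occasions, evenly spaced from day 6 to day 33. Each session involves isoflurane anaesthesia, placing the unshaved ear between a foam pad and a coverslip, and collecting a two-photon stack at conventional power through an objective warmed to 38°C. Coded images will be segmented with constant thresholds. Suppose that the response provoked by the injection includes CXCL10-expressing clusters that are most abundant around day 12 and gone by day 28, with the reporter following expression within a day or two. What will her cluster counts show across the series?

I'll follow the signal from the injection to the count. Antigen in Freund's adjuvant forms a lasting depot, recruited cells switch on CXCL10, and the reporter marks those cells even though the chemokine itself is secreted. A lag of a day or two is short against the spacing of her sessions, which fall at about days 6, 11, 17, 22, 28 and 33. It could leave a little signal at the fifth visit, but should not move the peak much.

Next the cells have to be imaged, and I wonder whether doing that six times could create clusters of its own. Laser injury and compression can both recruit leukocytes. However, the main source of laser heating in ear skin is melanin, which these albino mice lack. The ear is unshaved, cushioned by foam and held near body temperature, and the power is conventional. To distort the curve, each session would have to provoke organised CXCL10-positive clusters that are still there five days later. Mild, transient irritation is much likelier. An unimmunised ear imaged on the same schedule would check this, but I would not expect it to show many.

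Then the light has to get out and pass a fixed threshold. Swelling and hair can dim deeper cells, and neighbouring clusters may merge into one object, both of which could trim the peak count. Bleached reporter has days to be replaced, and the landmarks keep her on the same patch. These losses would have to be severe to erase a change from abundant clusters to none.

I expect her counts to follow the real response: rising from day 6 to a maximum at the second session, around day 11 or 12, falling through days 17 and 22, and reaching zero or nearly zero around day 28, with only background at day 33. MHC class II and CD11c cells will remain visible after the CXCL10 clusters have gone.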